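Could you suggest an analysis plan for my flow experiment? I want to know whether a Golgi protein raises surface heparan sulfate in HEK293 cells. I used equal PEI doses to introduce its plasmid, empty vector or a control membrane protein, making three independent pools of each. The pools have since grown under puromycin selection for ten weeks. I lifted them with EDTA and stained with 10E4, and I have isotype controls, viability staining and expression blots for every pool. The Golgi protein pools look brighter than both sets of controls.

You can compare these pools directly. PEI causes trouble when cells are stained soon after transient transfection. It binds heparan sulfate proteoglycans and promotes their uptake, so a protein that slows the loss can seem to raise heparan sulfate over depleted controls. Your cells have had ten weeks to divide and replace their surface proteoglycans many times over. That concern does not apply, and you have no need to repeat the work with another reagent.

1. Check your blots to confirm that the test and control proteins are still expressed, since puromycin resistance alone does not guarantee this.
2. Confirm that the pools you are comparing were harvested at similar density, stained together and acquired with the same settings. EDTA was a good choice because trypsin cuts proteoglycans off the surface.
3. Apply the same gates for live single cells throughout. Look at the histograms as well, because a median can hide a split population.
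4. Subtract each pool's isotype median fluorescence from its 10E4 median.
5. Within each independently made set, calculate R = test / empty vector from the corrected medians. Calculate the same ratio for the control protein.
6. Average log(R) across sets and calculate a 95% confidence interval. For three sets, this is the mean ± 4.30 × SD / √3. Back-transform the mean and limits to get a fold change. Average any repeat stains within a pool first, since they are not independent replicates.
7. Compare the test protein with the control protein in the same way, to see whether overexpressing an unrelated protein has a similar effect.

If both intervals for the test protein lie above one, report that its stable expression increases surface heparan sulfate staining. Name the antibody, because 10E4 binding depends on sulfation as well as on the amount of heparan sulfate.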